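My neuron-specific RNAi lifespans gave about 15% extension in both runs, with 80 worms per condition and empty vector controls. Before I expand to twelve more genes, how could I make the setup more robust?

Two runs agreeing at 15% is a good start. The biggest gain now is confirming that knockdown stays confined to neurons as the worms age, then guarding against batch effects.

1. Check that the strain carries a sid-1 null as well as the neuronal sid-1 transgene. Feeding unc-22, dpy-7 or elt-2 RNAi should give no phenotype, while gfp RNAi should dim a neuronal reporter. Also check that a gut reporter stays bright on gfp RNAi at adult days 5 and 10, since rab-3 drivers can turn on in the intestine from about day 5. This may vary between constructs, so test your own.
2. Add a non-targeting control such as gfp RNAi, since empty vector makes little dsRNA, and include your current hit in every batch as a positive control.
3. Start 100 to 120 worms per condition across four or five plates, which allows for censoring and helps detect effects nearer 10%. Code the plates, shuffle their positions and fix censoring rules beforehand.
4. Sequence every clone and standardize induction, for example with 1 mM IPTG, 25 µg/ml carbenicillin and plates under two weeks old. Keep starting age and FUdR use constant.
5. Test about four genes per batch with their own controls. Correct for multiple comparisons, and take hits to three independent runs, reporting each separately.

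Confirm the best hits with a non-overlapping RNAi fragment or neuronal degron. For gut-expressed hits, also try intestine-only RNAi, since a similar extension there means leakage could explain your result. Treat negatives in the neuronal strain as inconclusive, because neuronal RNAi is often partial. Freeze plenty of the validated strain now and thaw afresh every few months, as transgenes can silence.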